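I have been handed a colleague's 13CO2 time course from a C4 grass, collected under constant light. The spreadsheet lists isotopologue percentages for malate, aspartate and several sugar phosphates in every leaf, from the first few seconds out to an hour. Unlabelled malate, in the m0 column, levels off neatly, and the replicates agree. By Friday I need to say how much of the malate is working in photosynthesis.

I should regress malate m0 (%) on aspartate m0 (%) across individual leaves from the first 20 seconds, then take 100 minus the intercept as the active percentage. Aspartate is almost entirely active and comes from the same oxaloacetate, so extrapolating its m0 to zero isolates the malate that keeps pace with it.

That neat plateau only gives me a ceiling. Within an hour, malate outside photosynthesis can pick up label too, however well my replicates agree. Reports differ on how much this matters, so I'll calculate both numbers and see whether the difference is small here.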